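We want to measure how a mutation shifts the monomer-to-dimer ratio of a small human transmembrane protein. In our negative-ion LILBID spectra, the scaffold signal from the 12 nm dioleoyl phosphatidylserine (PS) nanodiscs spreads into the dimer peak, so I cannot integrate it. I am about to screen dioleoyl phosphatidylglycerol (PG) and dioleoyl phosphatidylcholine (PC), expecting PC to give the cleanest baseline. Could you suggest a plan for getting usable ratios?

The laser breaks discs into scaffold monomers carrying varying numbers of lipids, which creates that spread. Charged or hydrogen-bonding headgroups add nothing noticeable to the load, so expect your three dioleoyl preparations to tie.

Replace the screen with dimyristoyl PG, which leaves roughly half as much lipid, and try an 8 nm disc for a further reduction. Shortening PC chains barely helps. Since the evidence covers only empty discs on one instrument, verify the narrowing yourself at constant laser energy. Before integrating, check both variants' function in PG, because headgroups can shift oligomerization.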